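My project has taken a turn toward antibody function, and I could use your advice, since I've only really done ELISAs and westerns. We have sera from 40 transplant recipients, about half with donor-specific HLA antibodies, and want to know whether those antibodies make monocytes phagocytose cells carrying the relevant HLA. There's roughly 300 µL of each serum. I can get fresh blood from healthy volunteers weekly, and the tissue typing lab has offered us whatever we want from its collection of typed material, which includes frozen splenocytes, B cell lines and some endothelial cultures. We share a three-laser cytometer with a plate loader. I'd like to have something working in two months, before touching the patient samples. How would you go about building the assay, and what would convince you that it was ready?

I'd use flow cytometry with monocytes and lymphocytes from the typed splenocytes (B cells for class II). B cell lines are renewable and express both HLA classes, but they and endothelial cells may be too large for monocytes to engulf. That isn't settled, so compare them with splenocytes early.

1. Incubate CFSE-labeled targets with 10 µL heat-inactivated serum in 50 µL for 30 minutes, then wash, since free IgG blocks Fc receptors.
2. Add 50,000 monocytes per 100,000 targets for two to three hours at 37°C. Stain CD14, CD3 and CD19, scoring CFSE-positive monocytes lacking CD3 and CD19 to exclude attached targets.
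3. Optimize with rituximab on B cells and the typing lab's known alloantisera, then freeze one good donor's monocytes.

I'd call it ready when positive sera, including weak ones, consistently exceed nonsensitized sera across three runs and donors, with replicate CVs below 20%. Uptake should disappear with antigen-negative targets or cytochalasin D, and be visible microscopically. Use validated lines for missing alleles, and check patient histories for rituximab or ATG, which cause false positives.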